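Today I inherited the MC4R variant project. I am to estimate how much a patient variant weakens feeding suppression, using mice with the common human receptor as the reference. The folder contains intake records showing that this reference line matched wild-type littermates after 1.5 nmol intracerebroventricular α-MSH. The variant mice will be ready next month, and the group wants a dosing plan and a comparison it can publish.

The usual move would be to accept the reference line and reuse 1.5 nmol, but that much α-MSH can produce full suppression through an impaired receptor. My reference could already be insensitive, and the variant could look harmless for the same reason.

So I need wild-type littermates first. I will space pilot doses three- to fivefold apart and pick the smallest that works consistently. All three genotypes will then receive vehicle, that amount and five times as much α-MSH. I'll pencil in 40 pmol to expose differences and 200 pmol to show that the animals can respond, since even 200 can mask the effect of humanization. There is little evidence behind those numbers, so my pilot overrules them.

I'll inject two hours before dark, scale five-hour intake to each baseline, and test genotype-by-dose interactions. If the reference falls short only at the low dose, humanization has its own cost. I must report that separately and measure the variant against the human reference at a dose where that reference responds submaximally.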